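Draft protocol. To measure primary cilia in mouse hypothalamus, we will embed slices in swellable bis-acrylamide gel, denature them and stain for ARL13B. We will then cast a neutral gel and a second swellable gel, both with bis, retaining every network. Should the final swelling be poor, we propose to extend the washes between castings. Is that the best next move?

Comments. Your fallback assumes that whatever carries over between reactions is soluble. Reactive remnants that are part of a solid stay put, and can graft the next product onto it.

Half-incorporated bis leaves exactly such remnants, as vinyl groups. Grafting between your gels probably limits swelling, so longer washes could cost days and still leave cilia poorly resolved. The groups need to be reacted away before fresh monomer arrives:

1. Before staining, agitate the first gel in 0.2% APS and 0.2% TEMED in monomer-free water for 2.5 hours at 37 °C.
2. Wash in water for 30 minutes at 37 °C, then 30 at room temperature.
3. Repeat both steps after the neutral gel, checking the ciliary signal.
4. Compare swelling and distortion with an untreated adjacent slice.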